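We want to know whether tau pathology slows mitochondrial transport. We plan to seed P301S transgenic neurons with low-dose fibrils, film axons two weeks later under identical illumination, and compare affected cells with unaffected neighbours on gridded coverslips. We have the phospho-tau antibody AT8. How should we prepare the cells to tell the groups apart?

Phototoxicity is the usual worry, but both groups receive the same light. My concern is that your controls depend on finding nothing after processing. Preparation can remove whatever is loosely held: a small RNA can fall off ribosomes during lysis and centrifugation, and so appear never to have been bound.

Likewise, customary detergent extraction spares inclusions but can erase widespread seed-induced AT8 staining. Affected neighbours would become controls, shrinking any transport difference.

Labs disagree on this, so test seeded and unseeded coverslips, fixing in 4% paraformaldehyde before any detergent. If AT8 tells them apart, skip extraction and give diffuse or punctate cells their own early-pathology class. If both are bright, as viral overexpression can make them, drop that class and identify inclusions with MC1, pFTAA or extraction. Either way, compare transport in inclusion-negative neighbours with that in unseeded P301S neurons.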